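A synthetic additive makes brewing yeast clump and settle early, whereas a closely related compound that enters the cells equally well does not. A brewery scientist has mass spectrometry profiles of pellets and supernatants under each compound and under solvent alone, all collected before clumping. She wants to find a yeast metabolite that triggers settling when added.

Prioritize changes unique to the effective additive, in either direction, and integrate their raw supernatant signals without thresholds. The reason follows from the cellular balance:

Change = synthesis + uptake − consumption − export.

If export grows more than synthesis, a signal falls internally despite greater production. Outside, its concentration rises by the amount exported divided by medium volume, often too little for peak picking. Promote such rises.

Both compounds cause unrelated responses, so discounting shared changes enriches for settling signals. Evidence is sparse, and decreases may reflect consumption, so test candidates by adding them.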